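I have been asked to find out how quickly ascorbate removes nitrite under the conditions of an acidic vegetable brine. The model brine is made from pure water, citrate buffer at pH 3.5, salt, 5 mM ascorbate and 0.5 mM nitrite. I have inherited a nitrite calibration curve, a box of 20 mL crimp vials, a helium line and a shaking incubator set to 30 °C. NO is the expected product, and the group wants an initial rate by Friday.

The usual way to run a reaction that gives off gas is to shake it under plenty of headspace, and the possible flaw is that agitation sometimes lowers the rate being measured. I know that concern from anammox extracts supplied with ascorbate and a phenazine. The evidence there is thin and the cause unknown, but I would let such extracts stand for their hours of incubation unless a direct comparison favored shaking.

Does any of that carry over? My brine contains only water and defined chemicals. At pH 3.5, ascorbate reduces nitrite directly, and that chemistry is exactly what I have been asked to measure. There is no extract whose activity could suffer. Shaking will help keep temperature and gas exchange uniform, so I will use the incubator as it is.

1. I will purge the solutions and vials with helium, keeping the nitrite stock separate and unacidified. Oxygen would consume ascorbate and could turn NO back into nitrite.
2. I will seal 2 mL of nitrite-free brine in each vial and warm it to 30 °C. A matching set without ascorbate will show how much nitrite disappears through acidity alone.
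3. I will inject nitrite to 0.5 mM and shake all vials at one recorded speed.
4. I will run a pilot with closely spaced samples, then choose at least five times within the early, nearly linear decline, with three vials for each.
5. I will neutralize each sample promptly to halt the acid-driven reaction and then measure nitrite. Ascorbate can interfere with color development, so I will check the inherited curve against standards in matching neutralized brine.
6. I will fit concentration against time and subtract the rate of loss without ascorbate.

On Friday I will report the corrected rate in µM/s, together with the pH, temperature, volumes and shaking speed.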